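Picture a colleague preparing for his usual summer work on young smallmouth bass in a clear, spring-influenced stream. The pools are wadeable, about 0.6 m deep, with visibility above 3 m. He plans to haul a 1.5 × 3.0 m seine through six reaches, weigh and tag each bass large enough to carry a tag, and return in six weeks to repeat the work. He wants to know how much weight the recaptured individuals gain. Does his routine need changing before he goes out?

The deciding detail is that each observation consists of two weights from one tagged fish. He has to hold that fish twice, which makes capture the right approach.

The setting could prompt a different recommendation. In clear, spring-influenced wadeable streams, snorkeling typically detects smallmouth bass two to three times as often as a small seine, although in some regions the two find young bass about equally often. If he were mapping occupied reaches, I would tell him to start by snorkeling wherever visibility exceeded 1 m, because netting alone leaves more occupied sites looking empty. But he is making no claim about absence. A bass that he misses is simply unmeasured, and a snorkeler could neither weigh nor tag it.

His routine can run as follows.

1. Seine each reach, keeping the lead line against the bed, and transfer the catch promptly to shaded, aerated stream water.
2. Confirm each identification in the hand and check that the fish is large enough for the tag.
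3. Tare a container of water on a level balance, let excess water drain from the fish, and weigh it. Use the same procedure on both trips.
4. Tag the fish and record its number, weight, reach and date. Account for the tag's mass so that it is not counted as growth.
5. Let the fish recover, and release it where it was caught.
6. Seine the same reaches six weeks later, check every bass for a tag, and reweigh the tagged ones.
7. For each recapture, subtract the first weight from the second and divide by the days elapsed to obtain grams gained per day.

He should report the number of recaptures alongside the mean gain and its uncertainty, and describe the result as the growth of those recaptured fish. With that wording, I would approve the seining plan as it stands.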